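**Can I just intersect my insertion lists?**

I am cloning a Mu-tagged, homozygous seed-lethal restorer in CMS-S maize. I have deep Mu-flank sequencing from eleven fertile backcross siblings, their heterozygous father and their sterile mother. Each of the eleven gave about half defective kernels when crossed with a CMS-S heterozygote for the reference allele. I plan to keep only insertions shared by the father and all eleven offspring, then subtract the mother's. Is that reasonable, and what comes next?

**Best answer:** Yes, take the strict intersection.

That filter is risky when fertility is the only evidence that a plant carries your restorer. Mutations at many loci restore CMS-S pollen, and each cross selects for them, so an occasional fertile descendant has a new restorer instead. In that setting you would keep insertions found in most plants and test the exceptions for allelism.

You have already run that test on every plant. About half defective kernels means that each sibling's restorer fails to complement the reference allele. A plant restored only by a mutation in another gene would have given normal kernels. You can therefore expect the causal insertion in all eleven and proceed as usual.

1. Check that each library has good coverage and recovers the insertions fixed in your stock. Repeat any weak library, and settle ambiguous calls by PCR.

2. Keep insertions present in the father and all eleven siblings, and remove those in the mother. An unlinked insertion heterozygous only in the father survives with probability (1/2)^11, or about one in two thousand.

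3. Place the survivors on the genome and verify their junctions by PCR. Several may lie on one chromosome, because linked insertions travel with the restorer.

4. Separate those by recombination. Pollinate a carrier with a normal-cytoplasm nonrestorer, genotype the progeny, and examine pollen from plants with crossovers between candidates. Restorer heterozygotes have roughly 50% starch-filled grains. Grow a generous family, since physically distant insertions can recombine infrequently.

5. Obtain independent alleles of the remaining gene. They should restore fertility in S cytoplasm and fail to complement the seed phenotype. An insertion in the 5′ untranslated region that has no effect is inconclusive, because the gene may still work.

If PCR confirms that one of your eleven lacks a candidate, count that against the candidate.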